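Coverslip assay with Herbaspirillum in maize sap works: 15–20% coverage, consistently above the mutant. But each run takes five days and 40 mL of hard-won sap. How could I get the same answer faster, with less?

Try a 96-well crystal violet assay. At 100 µL per well, six wells each of wild type, mutant and uninoculated sap need under 2 mL.

- Inoculate washed cells at OD600 0.05 and incubate statically at 30°C, with water in the outer wells.
- Stop duplicate plates at 24 and 48 hours, reading OD600 to check for growth differences.
- Rinse, stain with 0.1% crystal violet for 15 minutes, rinse again, dissolve in 30% acetic acid and read at 590 nm.

Run it once alongside your coverslips with the same sap, then adopt the earliest time that reproduces the difference. If staining is faint or the difference disappears on plastic, use eight-well glass-bottomed chambers at 250 µL per well, which preserve your surface and coverage readout. Try that before adding cells or time, since xylem bacteria can grow in sap yet attach poorly to bare plastic, possibly because it lacks the vessel wall's cellulose.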